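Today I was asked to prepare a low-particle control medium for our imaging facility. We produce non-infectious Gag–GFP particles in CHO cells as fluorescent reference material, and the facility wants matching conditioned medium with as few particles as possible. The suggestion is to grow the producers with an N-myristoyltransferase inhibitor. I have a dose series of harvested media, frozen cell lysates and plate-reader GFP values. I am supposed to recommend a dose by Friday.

Picking the dimmest medium could lead me to reject the very dose that removes the particles. The plate reader sees all GFP, assembled or not. Gag deprived of myristate can apparently leave cells in soluble form, enough to raise total supernatant antigen while particle release becomes undetectable. Bulk fluorescence would have the same weakness as a p24 ELISA. The rise can be around threefold in macrophage-like cells, but the evidence is limited and I cannot assume it for CHO cells.

I therefore need a separate particle measurement at each dose.

1. I will use parallel cultures to find doses that lower clickable myristate incorporation while preserving viability. The window may be narrow, and dying cells would add their own Gag.
2. I will clear equal volumes of medium at 3,000 g for 10 minutes, keeping an aliquot to read as total supernatant GFP.
3. I will spin the rest through 20% sucrose at about 120,000 g for one hour at 4°C, then blot equal proportions of the pellets for Gag. This is the measurement that decides the dose.
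4. I will blot the lysates and express total, pelleted and cellular signals as treated divided by matched vehicle.

If the total goes up while the pellet fades and cellular Gag holds steady, I will read that as blocked assembly with soluble release. Testing the layer above the cushion for Gag will check that inference.

A blank lane might also mean that I lost the pellet, so I will spike one treated sample with vehicle medium and look for the band to return. A vehicle sample given 1% NP-40 before spinning will show whether pelleting depends on membranes.

I will recommend the lowest tolerated dose that leaves pelleted Gag undetectable, if there is one, and tell the facility that this medium may still fluoresce strongly.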